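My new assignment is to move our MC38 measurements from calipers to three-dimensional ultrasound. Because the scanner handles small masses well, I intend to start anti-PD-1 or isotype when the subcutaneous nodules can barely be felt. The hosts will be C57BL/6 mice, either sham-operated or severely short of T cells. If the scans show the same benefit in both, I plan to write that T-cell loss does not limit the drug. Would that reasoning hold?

Better volume measurements will not rescue that inference. At this stage, anti-PD-1 can slow MC38 even in severely lymphopenic animals, perhaps because the surviving T cells suffice. I could measure matching responses very precisely and still miss a deficit that matters in advanced disease.

The scanner's first job should be to show how large a tumor the drug can slow in intact mice. I will include barely palpable nodules and tumors of 100–200 mm³, all at one site and each with isotype controls. Some laboratories see responses in that upper range and others do not, so I cannot borrow the answer.

Then I will compare hosts at the largest responsive size, testing host × treatment × time. A repeatable difference means antibody alone will do, while matching benefits call for a tougher setting. Should advanced tumors resist even in controls, I will give new cohorts 12 Gy locally and 4 mg/kg intraperitoneal cisplatin at 100–150 mm³, starting antibody two days later. I will require a clear anti-PD-1 benefit in shams and confine that claim to blockade after chemoradiotherapy.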